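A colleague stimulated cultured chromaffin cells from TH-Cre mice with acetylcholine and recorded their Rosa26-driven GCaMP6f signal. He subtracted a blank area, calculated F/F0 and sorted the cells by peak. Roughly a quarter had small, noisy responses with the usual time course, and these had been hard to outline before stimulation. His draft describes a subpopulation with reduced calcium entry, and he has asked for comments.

That conclusion is premature, because faint cells with normal kinetics suggest weak expression. TH-Cre can label unevenly despite the Rosa26 locus, and barely fluorescent cells can give ratios around sevenfold smaller. Autofluorescence remaining in F0 is a plausible, untested cause.

He should plot peaks against background-subtracted resting brightness at identical settings, regroup by brightness and verify expression with GFP staining. The draft should say "cells with low basal GCaMP fluorescence" and give their results separately, without inferring reduced entry. For future cultures, Sox10-Cre may label more evenly.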